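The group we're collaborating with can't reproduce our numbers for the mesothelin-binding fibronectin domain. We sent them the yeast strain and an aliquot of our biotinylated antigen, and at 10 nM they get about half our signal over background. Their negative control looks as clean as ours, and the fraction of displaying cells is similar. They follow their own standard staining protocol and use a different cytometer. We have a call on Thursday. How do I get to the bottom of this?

My best bet is the staining protocol, with the cytometer a close second. Signal over background doesn't transfer well between instruments, because the negative largely reflects autofluorescence and detector noise. Both negatives can look clean while the ratios differ twofold, so the binder may be behaving identically.

Before Thursday, swap exact protocols and raw FCS files, and analyse both sets the same way, using the median of displaying singlets. Compare display intensity too, since a similar displaying fraction doesn't guarantee similar copies per cell.

In their protocol, look first at antigen incubation and washing. A short or cold incubation may not reach equilibrium, while warm washes or a wait before reading let antigen dissociate. Then check cell number and volume. At 10 nM, 50 µL contains about 300 billion antigen molecules, which a few million well-induced yeast can substantially deplete. Finally, compare detection reagents, as a different fluorophore or streptavidin conjugate could explain the whole gap.

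The quickest experiment is for them to stain one culture by both protocols, using your detection reagent for yours. If you need common conditions, try 100,000 cells in 200 µL for an hour at room temperature, followed by cold washes, 15 minutes with streptavidin-PE on ice and an immediate read. If your protocol restores the signal, you have your fix. If not, read the same stained, fixed yeast on both cytometers, ideally with PE calibration beads. A gap on identical samples points to the instrument. If those agree, send fresh antigen on dry ice, since their aliquot may have suffered in transit or storage, and match induction conditions.

On the call, I'd propose that both labs also run a titration, roughly 0.1 to 300 nM, and compare apparent Kd. Matching Kd values with different plateaus indicate a detection or display difference, and mean you have reproduced the binding. A curve shifted to the right points to less active antigen, depletion or incomplete equilibration.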